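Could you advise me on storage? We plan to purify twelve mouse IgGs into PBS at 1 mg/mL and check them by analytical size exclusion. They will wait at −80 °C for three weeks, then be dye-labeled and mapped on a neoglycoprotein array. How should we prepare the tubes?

Your samples will undergo a physical stress just before you ask what they bind. Stressed proteins can acquire binding, probably by aggregating or partly unfolding, so an assay may report their handling as their specificity. Here the stress is freezing, and the risk is crediting a clone with a glycan it never recognized.

IgG frozen in plain PBS can give convincingly selective false spots despite a normal size-exclusion trace. Measure concentration, and keep some unfrozen to profile early. To the rest, add one volume of 1 M trehalose to four of antibody, giving 0.2 M. BSA at 1% also protects, but would interfere with your labeling. Freeze 20 µL aliquots quickly and thaw each once.

Judge quality on the array, alongside an identically handled antibody against a known protein. Distrust hits that it shares, and binding to artifact-prone spots such as dinitrophenylated BSA.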